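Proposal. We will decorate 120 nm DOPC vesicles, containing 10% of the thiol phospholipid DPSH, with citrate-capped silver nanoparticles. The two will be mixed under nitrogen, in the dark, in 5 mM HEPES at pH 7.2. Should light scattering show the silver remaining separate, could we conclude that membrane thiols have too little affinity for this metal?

Review. This tests affinity only if the surfaces can meet. In dilute buffer, colloids of like charge repel each other well beyond the reach of a chemical bond. Your silver carries anionic citrate and your membrane carries DPSH's anionic phosphate, so you could reject a good anchor that never had a chance to react.

With citrate gold, thiols alone are unreliable for exactly this reason, and the vesicles need to be made positive first. I suspect that silver behaves similarly, but please check. Measure both zeta potentials in your HEPES. If both are negative, prepare DOPC, DOTAP and DPSH at 65:25:10 by mass, confirm a positive reading, and repeat the mixing at several ratios. If charge was the obstacle, the separate silver peak should disappear without aggregates forming. Include DOTAP vesicles without thiol, since attraction alone may hold the particles.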